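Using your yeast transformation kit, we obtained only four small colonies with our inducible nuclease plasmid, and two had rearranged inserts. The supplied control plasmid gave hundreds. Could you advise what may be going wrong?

The nuclease is most likely being expressed before induction and killing your transformants. Your control shows that the kit and cells are working, and rearranged inserts suggest selection for inactive copies.

If the promoter is GAL, use 2% glucose for growth, recovery and plating, since raffinose does not repress it. For other promoters, use fully repressing conditions. Check for target sites in the host genome and the plasmid itself.

Please also sequence your plasmid stock, as rearrangements can arise in E. coli, and confirm its concentration and selection marker. Then transform equal amounts alongside the empty backbone or a catalytically dead version. If only the active nuclease fails, toxicity is the cause, and a low-copy CEN vector or tighter promoter should help. Single-copy, full-length GAL1 is a good choice, as the weaker GALL can leak more if you later grow in raffinose. Verify several colonies before freezing stocks.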